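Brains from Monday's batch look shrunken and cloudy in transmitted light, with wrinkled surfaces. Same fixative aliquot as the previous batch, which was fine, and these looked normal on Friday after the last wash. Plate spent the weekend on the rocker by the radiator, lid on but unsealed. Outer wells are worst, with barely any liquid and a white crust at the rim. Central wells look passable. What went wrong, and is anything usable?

They dried out beside the radiator. The crust is buffer salt, and the outer wells evaporated fastest, so the fixative isn't to blame.

1. Move the brains to fresh PBS with 0.1% Tween, soaking stuck ones free first. Change it several times and leave overnight at 4°C.
2. Compare a central and an outer brain with the previous batch, checking shape and staining.
3. Keep central brains that look normal, but avoid size or intensity measurements, since concentrated buffer may have affected them too. Discard any that stay wrinkled or cloudy, and repeat the batch if you need numbers.

For future weekends, seal the plate, fill spare outer wells with water and keep it in a humid box at 4°C, or use capped tubes.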